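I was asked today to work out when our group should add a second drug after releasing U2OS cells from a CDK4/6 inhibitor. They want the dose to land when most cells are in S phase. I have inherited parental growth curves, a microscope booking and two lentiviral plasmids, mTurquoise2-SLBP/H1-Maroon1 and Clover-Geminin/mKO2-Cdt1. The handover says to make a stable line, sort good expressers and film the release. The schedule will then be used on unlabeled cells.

The schedule will only transfer if my line keeps parental time. That makes me wary of H1-Maroon1, because stable lentiviral expression can slow U2OS proliferation. I might recommend an hour that suits only my reporter cells. Do I need the histone? It shows condensing chromosomes, and I can call G1, S and G2 from the other three colors, so it goes before packaging.

I will confirm the sites, excise it with EcoRI, religate the gel-purified backbone and sequence the junction. Everything left oscillates, so I will add neomycin resistance to that vector and hygromycin resistance to the other, then select for both.

"Good expressers" also worries me. Geminin-low cells with the strongest Cdt1 and SLBP are often quiescent or senescent, and I could mistake them for failed release. I will sort along the cycling trajectory, taking G1 at modest Cdt1 and moderate SLBP, with parallel Ki67 and p21 staining to set the edge.

Support for the histone effect is slim, and I have no correction factor for it. I will check growth and DNA profiles against parental cells before quoting a dosing time.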